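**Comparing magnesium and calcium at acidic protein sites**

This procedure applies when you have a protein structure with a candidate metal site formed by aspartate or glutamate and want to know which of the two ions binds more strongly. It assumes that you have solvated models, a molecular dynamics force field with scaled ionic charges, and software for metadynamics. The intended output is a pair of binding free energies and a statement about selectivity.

1. **Assign the scaling factors separately.** Begin with 0.80 for Mg²⁺ and 0.85 for Ca²⁺. This choice matters most, because using 0.8 throughout can underbind calcium and produce around 3 kJ/mol of artificial magnesium selectivity at one carboxylate, even with perfect convergence. Apply each factor to the binding partner as well, and neutralize the box.

2. **Sample each ion with acetate.** It provides a simple carboxylate with known affinities. Use well-tempered metadynamics on the ion–carboxyl carbon distance and the water coordination number, since water leaves slowly. Set the switching radius so that bulk coordination is six for magnesium and seven for calcium.

3. **Put the results on the experimental scale.** Use ΔG° = −RT ln(Pb/Pu) − RT ln(Vu/1.661 nm³) + RT ln(γion·γsite/γcomplex). Pb and Pu are reweighted bound and unbound populations, and Vu is the accessible unbound volume. For charge z at low ionic strength I, log₁₀γ ≈ −0.52z²√I.

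4. **Vary the bound cutoff.** An ion–carbon limit of 0.4 nm leaves out solvent-shared pairs that measurements may include.

5. **Adjust any factor that misses its target.** Aim for −7.3 to −3.4 kJ/mol with magnesium and −6.8 to −2.5 kJ/mol with calcium. Their distances to oxygen should stay near 0.21 and 0.23 nm, so that affinity is not gained by distorting the complex.

6. **Run the protein with the accepted parameters.** List its selectivity next to acetate's. Only a preference clearly beyond that reference belongs to the site.

7. **Repeat restrained runs in another conformation.** Small changes in site width can move magnesium binding by several kJ/mol.

Evidence for 0.85 is thin, and it has not been validated against protein affinities. Leave preferences of 1–2 kJ/mol unresolved, and never subtract a fixed correction per carboxylate, since the bias may not add. Recalibrate whenever the ligand, water model or ion parameters change.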